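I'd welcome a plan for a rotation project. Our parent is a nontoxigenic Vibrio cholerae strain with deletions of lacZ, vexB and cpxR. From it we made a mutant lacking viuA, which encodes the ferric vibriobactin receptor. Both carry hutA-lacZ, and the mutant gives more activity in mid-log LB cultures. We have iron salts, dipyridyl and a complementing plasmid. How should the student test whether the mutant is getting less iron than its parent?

The usual approach is to add iron and see whether the reporter falls, and its flaw is that iron can also turn off the Cpx stress response. That matters when efflux loss activates CpxR, which raises hutA without any starvation. Both of your strains already lack cpxR, however, so CpxR cannot be producing their difference. Go ahead with the ordinary rescue experiment.

1. Start at least three independent overnight cultures of each strain. Use one batch of LB throughout, because iron content varies between batches.
2. Dilute each culture 1:100 into plain LB and into LB with freshly prepared ferrous sulfate. A reasonable starting concentration is 100 µM.
3. Grow them with equal aeration and harvest at the same mid-log density, so that growth phase does not distort the comparison.
4. As a positive control, expose separate portions of the parent culture to about 130 µM dipyridyl for the final hour, with and without equimolar iron. Chelation should raise activity, and iron should counter the rise.
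5. Measure beta-galactosidase within the linear range, using matched medium blanks. Divide mutant activity by parent activity in each medium, and report the variation among cultures.
6. Repeat with the complementing plasmid and an empty vector control. Restoring viuA should return activity toward the parental level if the deletion is responsible.
7. Follow growth with and without the supplement to learn whether any shortage is severe enough to slow the cells. Fur targets can rise before growth suffers.

If iron closes the gap and complementation restores the baseline, the student can report Fur derepression consistent with reduced iron supply in the receptor mutant. If the gap remains, check the iron stock and the constructs before interpreting it. Keep the conclusion to this background in mid-log LB, since dependence on the receptor will vary with the iron sources in the medium.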